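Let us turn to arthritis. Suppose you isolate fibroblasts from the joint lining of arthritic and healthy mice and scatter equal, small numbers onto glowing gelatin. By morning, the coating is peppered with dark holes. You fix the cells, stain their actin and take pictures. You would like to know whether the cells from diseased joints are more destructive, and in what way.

Your instinct is to look under each fibroblast. But enzymes can leave on vesicles, and the damage they do elsewhere may differ far more between groups. Adding everything together waters that difference down. So keep two scores: covered holes per degrading cell, and uncovered holes per unit of cell-free area. Whether these fibroblasts act remotely needs checking against gelatin incubated alone. And might they simply have walked away from their holes? Film both groups on the very same coating. If those with more remote holes move no faster, walking farther becomes unlikely, and you go looking for the released enzyme.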